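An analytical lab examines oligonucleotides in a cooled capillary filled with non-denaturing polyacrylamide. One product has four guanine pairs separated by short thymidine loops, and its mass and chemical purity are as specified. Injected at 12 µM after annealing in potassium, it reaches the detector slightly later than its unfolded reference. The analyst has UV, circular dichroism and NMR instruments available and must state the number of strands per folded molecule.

**Does late arrival establish that strands have associated?**

It does not. A gel-filled capillary, like a slab gel, responds to shape as well as size. Loop topology can slow a two-tetrad monomer until it falls behind unfolded DNA and overlaps with multimers. This behaviour rests on few structural assignments, and slab-gel marker positions should not be assumed to carry over. With only this peak, strand number remains unassigned.

**Which measurements would decide it?**

Leave annealed material in the cold for about a fortnight, then rerun it against the same DNA prepared in lithium, which may run slightly faster than unfolded DNA in potassium. Near 12 µM, follow absorbance at 295 nm up and down in temperature at 0.2°C per minute. Hysteresis indicates multimers, whereas matching curves merely favour a monomer.

The most direct distinction comes from imino NMR. Both two-tetrad monomers and symmetric dimers give eight peaks, but monomers place several above 12.0 ppm. Multimers have at most about two above 11.7 ppm. Transfer into D2O erases the monomer signals immediately, while some multimer signals last overnight. These criteria would not hold for a three-tetrad monomer.

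**If NMR at 600 µM revealed a dimer, what should the analyst report?**

That would not yet identify the capillary peak. Because [dimer]/[monomer] = K × [free monomer], with K the association constant, the dimer could be negligible at 12 µM. The analyst should lower DNA tenfold in one sample and potassium tenfold in another, and identify monomer peaks by their relative growth.

If the evidence supports a slow monomer, a shallow 265 nm circular dichroism trough suggests an anticlockwise chair. A central loop of two nucleotides between loops of three would agree, whereas single-nucleotide loops favour multimers. Two-dimensional NMR is needed to confirm the fold. The report should give strand number at each concentration, together with its evidence.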